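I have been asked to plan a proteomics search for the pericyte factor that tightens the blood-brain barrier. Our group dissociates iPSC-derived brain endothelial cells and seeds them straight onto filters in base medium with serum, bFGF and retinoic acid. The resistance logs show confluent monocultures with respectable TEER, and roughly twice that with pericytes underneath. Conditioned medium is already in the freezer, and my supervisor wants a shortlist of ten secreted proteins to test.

The shortlist depends on what that doubling means, and I see no ROCK inhibitor in our seeding medium. Even never-frozen cells attach and spread better with it. Going without can halve TEER, and pericytes or their conditioned medium restore the loss. I could spend months identifying a remedy for plating stress.

So I will first split one cell suspension, seeding half with 10 µM Y-27632 and half without. After 24 hours, I will replace the medium in both compartments with inhibitor-free endothelial medium, then move half of each group over pericytes. I need duplicate filters from three differentiations, read daily for a week, with TEER calculated as (resistance − blank) × area.

If pericytes help only the untreated cells, bringing them to about the treated monoculture's level, we have rescue, and the search needs a different aim. If they improve on a high, stable treated control, I will screen candidates under that condition.

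Our confluent sheets settle nothing, since weakened ones also cover the filter. The evidence for rescue comes from one donor background, so our line needs its own answer.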